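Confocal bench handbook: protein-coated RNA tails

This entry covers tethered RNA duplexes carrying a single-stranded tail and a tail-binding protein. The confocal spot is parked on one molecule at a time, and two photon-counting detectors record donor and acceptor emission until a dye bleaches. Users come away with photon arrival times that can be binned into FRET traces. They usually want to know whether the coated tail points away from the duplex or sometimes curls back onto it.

Most people first label the tail's end and the junction, then read steady low FRET as extension. That misses a tip that lands away from the acceptor, and faster detectors cannot correct the geometry.

1. Make three constructs with the same tip donor, placing the acceptor at the junction or about four or eight base pairs inside. This step matters most. Since E = 1/[1 + (r/R0)^6], with dye separation r and Förster radius R0, a nanometer or two can transform the signal. The deepest site is not necessarily best.

2. Record each construct bare and protein-bound under identical conditions, because every placement has its own baselines.

3. Bin photons at 100 ms or less and examine hundreds of molecules individually. Short spikes in a minority of traces disappear in pooled histograms.

4. Report the fraction of dynamic traces and compare their FRET distributions across placements. Take kinetics from the widest reproducible range. The site with the highest FRET marks the closest approach only roughly, because dye orientation and environment also change.

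5. Wash out free protein, vary its concentration, and add unlabeled competitor. Motion within a bound complex should survive washout and be independent of concentration, while binding should resist competition. Peaks above the folded bare RNA value argue against simple refolding. Labeled protein provides another check on occupancy.

6. Match the claim to the coverage. With one placement, state that no close approach of those sites was detected at your time resolution and that looping elsewhere remains possible. Tight binding does not establish stillness, and a quiet trace does not establish hidden loops. If only the labeled distance matters, one construct suffices.

Support for this procedure comes from one protein–DNA system in vitro. RNA helices have different geometry, so treat these spacings as starting points and find the best one by measurement.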